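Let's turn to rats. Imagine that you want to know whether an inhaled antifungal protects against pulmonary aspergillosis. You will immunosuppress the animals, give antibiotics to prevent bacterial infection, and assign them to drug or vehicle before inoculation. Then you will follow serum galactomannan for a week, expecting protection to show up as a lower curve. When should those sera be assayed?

Most people would say at the end, assuming that every animal starts negative. But some catheterized rabbits on immunosuppressants and antibiotics already exceed an index of 3 before inoculation, and they stay there. You can't read a drug effect from that. It can cost roughly a third of the response data, although we have only informal experience to go on, and we don't know whether rats do it.

So find out. Test your rats when they arrive, test again after preparation, and look at the results before allocating anyone. Why twice? The signal is probably false, and it might either come with the animal or be introduced by preparation. Rule out animals above 3, and retest weaker positives. For rats persistently positive from arrival, try screened reserves and check the supplier and feed. For newly positive rats, investigate drugs, fluids and feed first.

Is replacement sure to save your data? No. It costs animals, its benefit is unproven, and replacements could turn positive too. Put them through both tests, and inoculate only those that read negative.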